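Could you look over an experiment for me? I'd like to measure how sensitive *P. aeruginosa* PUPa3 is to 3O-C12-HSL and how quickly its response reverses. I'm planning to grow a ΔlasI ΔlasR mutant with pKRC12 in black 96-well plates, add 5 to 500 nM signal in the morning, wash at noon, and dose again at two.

Most people would start by trusting the plasmid's lasR and GFP's degradation tag. In PUPa3, however, that cassette yields no detectable receptor function, and fluorescence takes hours to clear. Results vary by lab, so reserve your double mutant until you've shown that the plasmid complements it. Switch to ΔlasI with native lasR. Widen the series logarithmically from 1 nM to at least 10 µM, read for six hours or longer, and verify a plateau. Then wash low-dose and high-dose wells, and dose again when their readings reach baseline.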